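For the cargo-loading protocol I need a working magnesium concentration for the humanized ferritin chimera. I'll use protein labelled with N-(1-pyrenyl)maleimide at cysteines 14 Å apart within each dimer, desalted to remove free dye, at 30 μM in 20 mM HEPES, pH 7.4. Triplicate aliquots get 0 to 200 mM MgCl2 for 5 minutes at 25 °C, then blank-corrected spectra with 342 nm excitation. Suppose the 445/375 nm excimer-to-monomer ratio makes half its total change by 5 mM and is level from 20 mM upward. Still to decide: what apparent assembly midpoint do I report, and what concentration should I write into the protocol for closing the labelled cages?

Both pyrenes sit within one dimer, so excimer can form before the cage closes. The ratio therefore follows assembly indirectly, through changes in the packing and surroundings of the pair, which is why the midpoint is called apparent. Could magnesium simply be altering the dye's emission? Mg²⁺ and chloride are poor quenchers of pyrene, and a general salt effect should keep growing between 20 and 200 mM. Instead, the signal saturates over the low millimolar range in which this chimera is expected to assemble, so cage closure is the sensible reading.

Half the change occurs by 5 mM, but that concentration would leave a mixture of dimers and cages. The plateau begins at 20 mM, and working slightly above it allows for pipetting error without adding much salt. These values apply to 30 μM labelled protein in 20 mM HEPES, pH 7.4.

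Report an apparent assembly midpoint of about 5 mM MgCl2, and close the cages with 25 mM MgCl2 for 5 minutes at 25 °C.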